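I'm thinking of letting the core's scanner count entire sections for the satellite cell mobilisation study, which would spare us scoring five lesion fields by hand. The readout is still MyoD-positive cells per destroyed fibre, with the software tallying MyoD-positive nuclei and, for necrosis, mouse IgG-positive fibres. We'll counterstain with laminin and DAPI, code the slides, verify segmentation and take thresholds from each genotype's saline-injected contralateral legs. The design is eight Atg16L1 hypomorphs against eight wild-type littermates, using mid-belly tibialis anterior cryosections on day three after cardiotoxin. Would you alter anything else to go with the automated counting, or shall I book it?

An IgG-positive fibre is one whose membrane let serum protein in and which is still present on day three. The ratio treats it as a destroyed fibre. Within a cardiotoxin lesion chosen by eye, that is a reasonable approximation, because the scorer is looking at plainly wrecked tissue. Does it hold across a whole section?

The scanner will also take in the lesion margins and the spared muscle, where a fibre can leak, admit IgG and survive. Such fibres would enter the denominator without necessarily recruiting many satellite cells. That might be tolerable if it happened equally in both groups, but autophagy machinery contributes to membrane maintenance and repair. The hypomorphs could have more leaky survivors, and so show fewer MyoD-positive cells per supposedly destroyed fibre even with entirely normal mobilisation.

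Would the contralateral thresholds absorb this? They account for background staining and can reveal leakiness at rest. However, those legs never meet cardiotoxin, so they cannot show how each genotype responds to a sublethal dose at the edge of its spread. A fibre injured that way could sit well above threshold.

The other safeguards address different problems. Coding removes scorer bias, littermates limit background differences, and laminin, DAPI and verified segmentation establish that the objects are real fibres and nuclei. A correctly outlined, correctly thresholded fibre can still be alive. Choosing lesion fields by hand was supplying a judgement about tissue destruction, and whole-section counting drops it. The resulting bias is only a risk, but it could mimic the very defect you are looking for.

Book the scanner, with one alteration: take both counts within an outlined lesion on each coded section. Draw that outline from structural damage, such as disrupted fibres and dense infiltration, using an adjacent haematoxylin and eosin section if laminin and DAPI are insufficient, and without reference to IgG or MyoD. You will still sample the entire lesion and avoid counting by hand, while intact but leaky fibres outside it stay out of the ratio.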